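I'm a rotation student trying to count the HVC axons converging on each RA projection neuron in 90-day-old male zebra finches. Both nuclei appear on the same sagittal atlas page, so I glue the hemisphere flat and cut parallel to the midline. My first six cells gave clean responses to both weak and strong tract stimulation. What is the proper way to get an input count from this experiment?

Accepted answer: Start with your slicing. Sharing an atlas page does not mean the axons between two nuclei stay in that plane. Severed fibers drop out of your count while the survivors still give clean responses.

Glue each hemisphere's medial face to a platform sloping about 26°, dorsal side downhill, and cut at 300 µm. Pick the slice with the most RA and incoming fibers, then stimulate about 1 mm dorsal to RA.

The evidence for this angle is thin, so cut one side flat and one tilted in a few birds. Larger maximal currents with similar single-fiber currents mean more inputs survived. If you see no gain, check the tilt direction and try nearby angles. Then keep the geometry fixed.

To count, hold at −70 mV with fast inhibition blocked. Obtain single-fiber amplitudes from successes at intensities giving 25–75% failures, and accept a maximum only when tripling the stimulus adds nothing. Divide each cell's maximum by the age-matched mean single-fiber amplitude. This assumes linear summation and remains a lower bound.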